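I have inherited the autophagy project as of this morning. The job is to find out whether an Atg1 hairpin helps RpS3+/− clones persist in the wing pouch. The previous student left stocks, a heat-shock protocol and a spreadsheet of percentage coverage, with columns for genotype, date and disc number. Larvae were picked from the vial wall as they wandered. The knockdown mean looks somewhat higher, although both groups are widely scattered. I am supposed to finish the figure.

What else could raise that mean? The spreadsheet has no column for sex, and Minute clones cover much less pouch in males. A pooled mean is pM + (1 − p)F, with p the male fraction and M and F the male and female means. A few extra females in the knockdown could produce this apparent rescue. Two clusters in the old values would be a hint, but I can't assign sex from coverage, so I need fresh larvae.

I'll sex them before dissection, keep the tubes separate, and compare knockdown with same-sex controls from the same heat shock. Changing to autosomal FLP wouldn't spare me this. The gap persists with it and neutral clones lack the gap, so induction is an unlikely cause.

I also need a direct measure of killing, since the sexes differ in coverage without detectably differing in border apoptosis. I'll take full-depth stacks and score the dying fraction of losers within 8 µm of winners, and separately in clone centres. If coverage rises within one sex while border death holds steady, I'll suspect growth.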